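A hasty reader of a root image would count every red cell as expressing the mCherry reporter. Yet some of this protein, although aimed at the endoplasmic reticulum, stays free and passes into neighbours, mimicking weak promoter activity. Any mobile product can make a place of arrival look like a place of manufacture.

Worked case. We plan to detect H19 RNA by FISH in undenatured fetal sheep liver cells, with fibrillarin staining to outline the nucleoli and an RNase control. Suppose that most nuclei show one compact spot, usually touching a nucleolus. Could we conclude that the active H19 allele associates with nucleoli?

This inference also locates a source through something it releases, and would credit any collection point with production. The allele corresponds to the expressing cell, its RNA to mCherry, and the nucleolar rim possibly to a receiving neighbour. We might thus report a gene contact that does not exist. In fetal pig muscle, most single H19 spots lie away from both loci, probably through migration. In sheep liver, this is only a suspicion.

However compact, the spot establishes only that the RNA adjoins nucleoli. To go further, develop the RNA signal with tyramide, denature, and hybridize a locus probe in another colour. In nuclei showing both alleles, measure each spot's 3D distance to the nearer one. Only if spots consistently fall within about 1 µm should you score that allele's DNA signal for nucleolar contact.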